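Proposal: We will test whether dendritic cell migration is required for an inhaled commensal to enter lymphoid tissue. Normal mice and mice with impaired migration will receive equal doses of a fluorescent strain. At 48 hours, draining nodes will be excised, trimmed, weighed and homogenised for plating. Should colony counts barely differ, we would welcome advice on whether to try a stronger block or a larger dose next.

Review: I would hold off on both, because the proposal infers a precise location from a measurement that covers a wider area. Wherever that is done, material next door is assigned to the target. In microscopy, for example, a protein on one membrane pit can appear to belong to an adjoining pit of another kind, until both kinds are labelled.

Here the adjoining structures are the capsule and attached lymphatics. Bacteria can drain there and lodge without entering, and trimming is unlikely to remove them all. Their colonies could conceal a successful block, leading the authors to declare migration unnecessary.

Even a thousand colonies can come from a node whose lymphoid tissue is nearly empty. The next experiment should therefore retain the dose and add imaging animals to both groups. Leave adjacent tissue attached, take 10 µm sections at several depths, and stain for B220, CD3 and nuclei. Scan whole sections and report, per mouse, the bacteria in surrounding tissue, capsule or subcapsular sinus, and each lymphoid zone, beside the culture results. If migration is required, interior counts should fall even where plate counts hold steady.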